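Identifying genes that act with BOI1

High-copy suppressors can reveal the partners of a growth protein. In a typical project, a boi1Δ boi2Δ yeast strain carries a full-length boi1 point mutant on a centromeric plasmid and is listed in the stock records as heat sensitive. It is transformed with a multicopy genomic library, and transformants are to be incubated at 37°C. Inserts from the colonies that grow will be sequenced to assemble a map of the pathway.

The map is meaningful only if the unsuppressed strain fails on the selection plates. Such boi1 mutants can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2 and assists their weakened PH domain. Selection at 37°C would then return irrelevant inserts. First spot dilutions beside the parent at 26°C, 33°C, 35°C and 37°C. Select where the mutant fails, typically 35°C, and leave the allele on its plasmid, since integration has not yielded these alleles. Measure the shelf temperature and include empty-vector controls during selection and retesting, because upward drift can imitate suppression.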